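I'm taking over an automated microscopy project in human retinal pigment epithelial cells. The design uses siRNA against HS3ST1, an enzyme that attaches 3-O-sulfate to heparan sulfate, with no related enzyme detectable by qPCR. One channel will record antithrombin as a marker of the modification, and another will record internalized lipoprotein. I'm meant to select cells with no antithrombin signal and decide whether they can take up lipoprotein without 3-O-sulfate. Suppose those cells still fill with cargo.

What would my selection really contain? It would contain cells without antithrombin-binding sites. In HCT-116 cells, deleting HS3ST1 abolishes staining but spares most of the 3-O-sulfated heparan sulfate that mass spectrometry measures, although qPCR finds no second enzyme. I can't carry that proportion over to a retinal knockdown, but any similar remainder would pass straight through my filter.

I need parallel dishes of control and silenced cells, plus cell-free medium, for liquid chromatography-tandem mass spectrometry. I'll quantify heparinase fragments against several carbon-13-labeled 3-O-sulfated standards and track recovery. Provided the medium is clean and recovery good, I'll report the structures that decline, as averages for the culture.

My benchmate asks, "Does anyone know why the stain would vanish with so much left?"

"Probably antithrombin recognizes only some of the structures," I answer. "The source of the rest is unresolved. It could be enzymes that qPCR misses, serum material or assay background. I'll book the analysis, and meanwhile describe the images as uptake after HS3ST1 knockdown."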